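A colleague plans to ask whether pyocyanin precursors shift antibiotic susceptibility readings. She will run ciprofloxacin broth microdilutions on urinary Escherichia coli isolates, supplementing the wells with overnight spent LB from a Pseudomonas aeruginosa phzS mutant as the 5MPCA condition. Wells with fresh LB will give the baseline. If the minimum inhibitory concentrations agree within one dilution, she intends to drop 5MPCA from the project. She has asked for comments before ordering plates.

Measure 5MPCA in the supplement before setting up any susceptibility test. The plan assumes that blocking PhzS makes its substrate accumulate, but for at least one strain of P. aeruginosa, the mutants' overnight LB supernatant holds no substantial amount. Unchanged readings could lead her to abandon a compound she never really tested. The picture varies by laboratory, so only her own filtrates can settle this.

1. Obtain the default source, an E. coli strain constitutively expressing phzA-G, phzM and phzS frameshifted at T998, along with its empty-vector counterpart.

2. Grow both overnight in LB at 30 °C and filter them. Leave out plasmid selection here, because a second antibiotic would confound the readings. This reportedly costs some yield, although the filtrate remains inhibitory.

3. Grow the phzS mutant and its parent in the assay medium alongside the producer, and filter early and overnight samples.

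4. Examine each filtrate by LC-MS at m/z 239.0815, treating colour as no more than a hint.

5. Replace the fresh LB baseline with a matched spent medium. Producer filtrate needs the empty-vector control, whereas mutant filtrate needs a phzM mutant control. Confirm that every isolate grows in the relevant one.

6. Titrate the filtrate without ciprofloxacin, in aerated wells. With dithiothreitol, producer filtrate inhibits some uropathogenic E. coli strains, and inhibition requires roughly half strength or more. She must distinguish that direct effect from a shift in susceptibility.

7. Compare wells with and without 5 mM dithiothreitol, and keep the additive only if it raises inhibition in producer filtrate while leaving the control unaffected.

8. Run the ciprofloxacin series at filtrate fractions that permit growth, and report those fractions, since the 5MPCA concentration is unknown.

She may keep her mutant if LC-MS shows substantial 5MPCA. Otherwise, she should order the plates once the E. coli filtrate is confirmed and run the study with that.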